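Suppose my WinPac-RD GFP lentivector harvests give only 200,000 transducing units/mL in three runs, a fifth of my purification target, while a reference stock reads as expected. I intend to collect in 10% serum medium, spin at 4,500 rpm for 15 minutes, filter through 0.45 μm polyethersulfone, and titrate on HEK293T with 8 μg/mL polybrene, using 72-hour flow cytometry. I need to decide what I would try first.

With the reference stock reading correctly and three harvests agreeing, I would trust the assay and ask where a fivefold shortfall could arise.

Could clarification remove 80% of the vector? At 4,500 rpm, a benchtop rotor gives roughly 2,000 to 4,500 g. A particle of about 100 nm would sediment only a millimeter or two in 15 minutes, through several centimeters of liquid, so little would pellet. The 0.45 μm pores are about four times its diameter, polyethersulfone binds little protein, and serum coats many of the remaining sites. Unless the filter clogs, I would expect roughly 10 to 20% loss, far too little to explain the gap.

Decay before collection could matter more, since lentivectors lose infectivity at 37°C with half-lives of hours to about a day. Leaving medium on for several days therefore gives diminishing returns. Still, 200,000 units/mL is a believable output for a stable producer line in unoptimized culture, so low production is my likeliest explanation.

I would first work on the producer culture, growing healthy, early-passage cells to near confluence, replacing the medium with about half the usual volume, and collecting every 24 hours. Halving the volume gives at most about twofold, so the rest must come from more cells or better output per cell. If titers remain low, I would reselect with the line's antibiotics or thaw an earlier vial, and then concentrate pooled harvests to close any remaining gap. I would keep the spin and filter unchanged.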